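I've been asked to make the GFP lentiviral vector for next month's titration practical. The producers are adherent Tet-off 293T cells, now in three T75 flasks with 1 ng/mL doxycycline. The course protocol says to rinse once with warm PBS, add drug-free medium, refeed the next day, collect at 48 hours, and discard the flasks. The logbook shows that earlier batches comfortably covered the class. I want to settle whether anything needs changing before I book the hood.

The rinse is the only step that makes me pause. It becomes a liability when these cells have to keep producing through a week of daily collections. There it tends to lower the total and make it erratic, probably by loosening the sheet, and I would simply drain and refill.

But my flasks are thrown out after one collection at 48 hours. I have no later harvests to protect, and a decline on day four cannot affect me. Rinsed cultures can produce well early, and this protocol already meets the need. I'll follow it as written.

I will run the PBS gently down the wall, aspirate it, and add 15 mL of warm, drug-free medium to each flask. After a look under the microscope, they go back in the incubator until the next day's feed. At 48 hours I'll collect, clarify, and pool the supernatants, then freeze aliquots and titer a thawed one. Titer multiplied by pooled volume will tell me whether I have enough for the class. I need the hood on three consecutive mornings.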